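A neurophysiologist would naturally assume that once a knockdown's fluorescent marker is bright, the cells are ready to record. Yet removing the protein DPP6 from cultured cerebellar neurons changes their conductance much more after two weeks, probably owing to maturation. Earlier recordings can condemn a good knockdown.

A microbiologist might equally trust a plate once the bacterial lawn is complete. But sulfonamide-resistant E. coli near the drug spot take days longer to become visible, and an early look finds no resistance. In both, a reassuring sign arrives before the outcome does.

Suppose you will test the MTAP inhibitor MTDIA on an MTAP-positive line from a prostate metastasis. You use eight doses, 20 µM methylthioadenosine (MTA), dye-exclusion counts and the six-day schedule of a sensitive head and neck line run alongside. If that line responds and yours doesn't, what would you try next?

Notice that something other than the test subject decides when to stop. If the subject is slower, its delay gets written down as failure.

| Part | Neurons | Plates | Your assay |
|---|---|---|---|
| Reassuring sign | Bright marker | Full lawn | Responding control |
| Late outcome | Conductance change | Resistant colonies | Growth inhibition |
| False verdict | Inactive knockdown | No resistance | Insensitive line |

The match is in timing, and it can't tell you how long to wait. For MTAP inhibition, prostate lines that are unresponsive on day 6 can have nanomolar IC50s on day 12. They may compensate initially by raising MTAP, but this is unproven.

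So lengthen the treatment to at least twelve days, retaining the MTA and doses down to about 1 nM. Unlike agar plates, these cultures need fresh medium and compounds every 48 hours, and replating every four days. Count at each replating against MTA-only controls, and continue until the IC50 stabilises. Exclude the line, or use it as a negative comparator, only if it never responds over the full course.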